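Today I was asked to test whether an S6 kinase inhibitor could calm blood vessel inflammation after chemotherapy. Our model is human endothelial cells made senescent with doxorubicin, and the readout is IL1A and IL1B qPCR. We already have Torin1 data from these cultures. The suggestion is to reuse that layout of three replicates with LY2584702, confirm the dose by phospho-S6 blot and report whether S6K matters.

A quick run could yield a blank phospho-S6 lane, nonsignificant qPCR and the unjustified verdict that S6K is irrelevant. Three replicates would usually miss a slight decrease, which is all this drug achieves in RAS-senescent human fibroblasts despite suppressing phospho-S6. Knocking down either kinase there lowers cytokines while hardly touching the marker. Torin1 is also a poor guide, possibly because it blocks 4EBP1 phosphorylation too.

Whether endothelium behaves like that single model is uncertain, so I will first split several independent inductions between drug and vehicle and calculate the standard deviation, s, of their ΔCt differences. My working guess is 20% less transcript, or 0.32 cycles. The required number of pairs is about 9.5(s/0.32)² + 3 for 80% power, testing each gene at two-sided 0.025. An s of 0.3 would mean twelve.

I also want Torin1 and double S6K knockdown as positive controls, plus evidence that drug-treated cells lose phospho-S6, retain phospho-4EBP1 and stay arrested. If nothing changes detectably, I will report the confidence interval and confine my conclusion to this compound.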